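In the mouse AS-Uchl1 inverted SINE B2 RNA without magnesium, trimming 30 nucleotides from each end disrupts the core's native fold, yet trimming the 3′ end further restores it. Stopping at the first failed fragment therefore misses a core nearly 40 nucleotides shorter than the last passing one. Removing just one more 3′ nucleotide from that core introduces non-native signals, and removing two nearly erases a distant hairpin's signals.

Here, native means matching the full-length imino proton NMR spectrum, which reports base pairing but does not prove identical tertiary structure.

Intermediate fragments may fail because severed strands find new partners. The final nucleotides may contact the hairpin, or simply stabilise a helix against a competing fold.

Whatever the cause, check your intended fragment against its parent. Structure predictions can suggest good boundaries, but in this RNA they get that hairpin wrong and include a stem that NMR does not detect.

Overlay 1D imino spectra at matched buffer, temperature and concentration. Use 20 mM MES, pH 6.0, 50 mM NaCl and 8% D2O at 298 K. This core shows fewer signals in near-neutral phosphate, and no noncanonical pair signals in alkaline Tris-borate.

If the core peaks remain and none are new, keep the fragment. Missing peaks can reflect either deleted or disrupted pairs, so assign them using 2D imino NOESY, which links neighbouring pairs.

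If the fragment fails, dilute it or run a native gel to test for dimers. Annealing does not change this RNA's spectra, but is worth trying with others. If the mismatch persists, move the ends. The following search is workable, though not known to beat model-guided design.

1. Remove 10, 20, 30 and 40 nucleotides from both ends, scoring new and missing peaks. Account for any nucleotides added during transcription.

2. Continue past failures, moving each end separately to make both longer and shorter fragments.

3. Where neighbouring fragments differ, scan between them, down to single nucleotides if you need the shortest construct.

4. Confirm your choice by overlaying its NOESY spectrum on the parent's. Assay activity separately if function matters.

Not every cut causes trouble: removing 10 or 20 nucleotides from both ends of this RNA produces no new peaks. Whether single nucleotides matter as much at its 5′ end, with magnesium, or in other RNAs isn't established, so run the overlay in those cases when boundaries are unconfirmed.

No search is needed if you study the RNA intact or its fold is irrelevant, as for a size standard on a denaturing gel. If a modelled or coarsely trimmed fragment already matches its parent under your working conditions and is small enough, use it.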